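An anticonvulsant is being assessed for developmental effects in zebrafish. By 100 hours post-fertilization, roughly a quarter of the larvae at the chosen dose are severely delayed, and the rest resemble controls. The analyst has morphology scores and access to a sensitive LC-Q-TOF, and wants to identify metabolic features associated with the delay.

Each peak originates in metabolites extracted from individual bodies and then ionized. If larva i contributes amount xᵢ, a pool of n larvae represents, per animal, (x₁ + … + xₙ)/n.

Suppose a fraction p carries an r-fold change while the others stay at control levels. With equal biomass and linear response, the pooled fold change is 1 + p(r − 1). A threefold rise in a quarter of the animals thus appears as 1.5-fold, indistinguishable from a modest rise in all of them.

That loss is worthwhile only if extra tissue improves coverage. Yet one larva can produce as many quality-filtered features as ten. Saturation and ion suppression are possible, untested explanations.

It follows that n should default to one. Score each larva, freeze-dry it, bead-mill it in 500 µL of 80% isopropanol and centrifuge, analyzing 8–12 per condition across phenotypes. Keep pooling for the technical reference, where averaging helps.

The coverage premise has mixed support across laboratories. Check it with one, two and ten larvae, raising n only if singles clearly lose filtered features or required metabolites.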